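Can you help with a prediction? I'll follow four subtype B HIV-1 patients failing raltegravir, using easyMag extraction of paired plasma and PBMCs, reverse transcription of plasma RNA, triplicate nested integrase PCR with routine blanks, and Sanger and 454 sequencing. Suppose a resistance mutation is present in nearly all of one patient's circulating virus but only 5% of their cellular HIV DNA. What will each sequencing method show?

The prediction depends on each method's detection limit and on whether the two sample types are measured comparably. Sanger sequencing generally reveals a minority variant only above roughly 15–20%, whereas 454 can reach about 1% given enough templates and reads.

The two samples differ in template supply, and that error does not cancel just because they share a PCR. Cellular HIV DNA is usually scarce, so its percentage will be less precise. With 100 amplifiable copies, you would expect five mutants and a reading of roughly 1–10%. You would need to be down to about 20 copies before missing the mutation became common. Your input isn't stated, so it is worth measuring, but sampling is very unlikely to erase a contrast of 5% against nearly 100%. The samples also differ in reverse transcription. The easyMag recovers cellular RNA along with DNA, but because you reverse-transcribe only plasma, mutant transcripts should not appreciably inflate the cellular figure.

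Nested PCR also invites carry-over, which would affect the low-copy cellular sample more, and blanks would not reveal a tube swap. However, overturning this result would take a swap or contamination rivalling the genuine template, and nothing here suggests either. Your integrase sequences provide a check, since each patient's plasma and cellular sequences should cluster together. The discordance itself is unsurprising, because plasma reflects virus replicating under raltegravir while cellular DNA largely archives earlier infection.

I would expect Sanger to show the mutation as a clear, essentially unmixed peak in plasma and to call wild type at that position in PBMCs. The 454 run should show it in nearly all plasma reads and in a small minority of PBMC reads, around 5%. The mutation will thus look plasma-specific by Sanger, while 454 finds it in both compartments at very different frequencies.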